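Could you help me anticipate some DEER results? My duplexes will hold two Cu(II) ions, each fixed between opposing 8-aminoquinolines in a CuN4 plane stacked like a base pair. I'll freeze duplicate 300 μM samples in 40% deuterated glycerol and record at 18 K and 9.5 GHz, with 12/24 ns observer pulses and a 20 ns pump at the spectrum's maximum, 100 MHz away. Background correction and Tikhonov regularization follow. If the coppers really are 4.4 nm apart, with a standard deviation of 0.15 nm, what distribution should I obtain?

At 4.4 nm, the perpendicular dipolar frequency is about 0.6 MHz, giving a period of roughly 1.6 μs. A standard deviation of 0.15 nm spreads that frequency by about 10%, so you should see a few damped oscillations.

With rigid labels and pulses that excite only part of the copper spectrum, orientation selection deserves a thought, because the standard Tikhonov kernel assumes that all orientations contribute. To move the main peak substantially, your pulses would have to suppress molecules whose Cu–Cu vector is perpendicular to the field. Favouring the parallel ones would double the frequency and give a false distance near 3.5 nm.

Your geometry works against that. Both CuN4 planes stack like base pairs, so their unique g axes lie roughly along the helix and hence along the Cu–Cu vector. The spectral maximum lies in the perpendicular region, so you preferentially excite the orientations that already dominate an ordinary dipolar pattern. At 9.5 GHz, the large copper hyperfine coupling also brings a wide range of other orientations into resonance near that maximum, and nitrogen couplings blur the selection further. An observer only 100 MHz away, about 3.6 mT, samples much the same region. Residual selection could slightly alter the line shape or add weak side features, but should leave the main peak in place.

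Use copper's effective g value in the analysis, since the free-electron default would shorten the distance by roughly 0.1 nm. Record about 5 μs or more if relaxation allows, so that the width and background are well defined. The modulation will be shallow, probably several percent, which costs averaging time.

You should obtain one dominant, narrow peak at about 4.4 nm in both samples, with a standard deviation near 0.15 nm, perhaps slightly broadened by regularization.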